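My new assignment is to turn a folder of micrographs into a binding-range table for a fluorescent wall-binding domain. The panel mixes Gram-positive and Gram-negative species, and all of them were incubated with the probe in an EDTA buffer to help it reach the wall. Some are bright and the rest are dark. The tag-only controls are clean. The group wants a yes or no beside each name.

I cannot write "no" from this folder. EDTA improves access by disturbing the envelope, and the lipopolysaccharide or S-layer that it disturbs might be what the probe binds. Even a species lacking the textbook ligand could carry another on its surface. Every dark entry stays unresolved.

I need each culture split, with one portion stained untreated and the other in 10 mM EDTA. Probe concentration, incubation, washes and exposure will match. I will count only intact cells under phase contrast and check surprising positives with a binding-site mutant, once I know it fails on the native host.

The untreated portion decides my yes or no, even if EDTA erases the signal. Labeling in both portions is compatible with an anchored ligand, though not necessarily the same one. Brightening with EDTA points to hidden or occupied sites. If both portions are dark, I can write "no detectable binding" for that strain.

Nobody can tell me from the slim evidence how often treatment hides a binder, so I will pair the whole panel.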